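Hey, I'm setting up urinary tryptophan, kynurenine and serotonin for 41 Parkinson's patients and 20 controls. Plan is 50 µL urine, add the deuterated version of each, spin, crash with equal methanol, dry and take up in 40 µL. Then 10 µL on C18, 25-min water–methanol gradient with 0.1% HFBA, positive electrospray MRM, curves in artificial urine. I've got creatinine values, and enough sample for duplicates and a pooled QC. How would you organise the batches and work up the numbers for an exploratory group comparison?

I'd run three batches of about 20 people, each with patients and controls at roughly 2:1, in random order, and compare creatinine-normalised concentrations on a log scale.

Prepare duplicates independently. Give each batch a calibration curve and blanks, and inject the pooled QC at the start, every eight to ten injections and at the end. Allowing for re-equilibration, each batch will take roughly a day, so keep the autosampler cold and the samples dark.

Quantify from analyte/internal standard area ratios, using a weighted fit such as 1/x. Aim for QC variation and duplicate agreement within about 15%, or 20% near the quantitation limit, and rerun failures. Average the duplicates, divide by creatinine and calculate kynurenine/tryptophan, in which creatinine cancels. Report geometric mean ratios with 95% confidence intervals, using regression with age, sex and batch, and a Holm correction across the four outcomes. Record medication, particularly levodopa/carbidopa and antidepressants, for interpretation.

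Balancing the batches keeps drift from looking like a disease effect, while creatinine accounts for urine dilution and logs handle the skew. Urine salts can suppress ionisation, but each analyte has its own deuterated standard eluting essentially alongside it. Both are affected almost equally, so their ratio is preserved and your artificial urine curves are suitable as planned.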